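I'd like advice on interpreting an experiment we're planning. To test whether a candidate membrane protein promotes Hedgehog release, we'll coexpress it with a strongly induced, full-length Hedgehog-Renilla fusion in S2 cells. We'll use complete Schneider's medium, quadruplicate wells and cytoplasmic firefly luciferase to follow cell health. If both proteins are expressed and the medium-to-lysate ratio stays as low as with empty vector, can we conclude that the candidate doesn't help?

You're looking for a rise in output without knowing whether the medium can support one. When materials set the ceiling, a real stimulus can appear to do nothing. Physiologists meet this with isolated muscle: stretching it in a simple nutrient buffer switches on growth signals with no detectable gain in protein synthesis. In full culture medium both respond, perhaps because it is more nourishing.

Your candidate is the stimulus, and the material I'd worry about is cholesterol. S2 cells depend on their medium for it, and each Hedgehog precursor needs a molecule of it to cleave itself. If much of your reporter is stuck uncleaved in the endoplasmic reticulum, a release factor may have little to act on, and you could discard a good candidate. A healthy firefly signal wouldn't warn you.

Ordinary complete medium can limit processing of overexpressed Hedgehog, so low release needn't mean that anchored protein is waiting to be freed. Added cholesterol increases both cleavage and secretion, whereas secretion of truncated HhN gains nothing. Put 1× water-dispersible cholesterol into all wells, including the empty-vector ones, from the end of transfection through induction. Then blot for the roughly 80 kDa precursor and 56 kDa product, and check that doubling the dose gives no further processing before you interpret a negative result.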